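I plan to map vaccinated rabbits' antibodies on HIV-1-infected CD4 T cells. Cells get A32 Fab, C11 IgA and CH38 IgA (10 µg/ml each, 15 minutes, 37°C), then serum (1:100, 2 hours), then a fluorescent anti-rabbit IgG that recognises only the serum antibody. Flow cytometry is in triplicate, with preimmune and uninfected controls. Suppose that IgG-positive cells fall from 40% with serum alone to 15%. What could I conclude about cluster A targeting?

A32, C11 and CH38 bind the cluster A region of the gp120 inner domain, which becomes exposed when Env engages CD4. Occupying those sites first should exclude rabbit antibodies that need the same surface. Because your secondary detects only rabbit IgG, the blockers add no signal, and a fall in staining means that less serum antibody has bound.

Could preincubation reduce binding regardless of epitope? The blockers would have to coat the cell broadly, compete for Fc receptors or remove much of the Env. At 30 µg/ml in total, they are a small amount of protein and attach to particular sites on a sparse antigen. CD4 T cells have little Fc receptor, and Fab and IgA would not compete for IgG receptors anyway. The Fab cannot crosslink Env, and the IgAs recognise only its CD4-opened forms, so wholesale clearance is unlikely. None of these is a convincing explanation for a fall from 40% to 15%. Bound blockers can obstruct immediately neighbouring epitopes, but that is the normal resolution of competition mapping.

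With preimmune serum and uninfected cells staining at low levels, the drop of 25 percentage points means that about 62% of the previously positive cells fall below your gate, or somewhat more after background subtraction. That figure describes cells crossing a threshold, so it does not translate directly into a percentage of antibodies. Report fluorescence intensity alongside it. The remaining staining could reflect other Env specificities or incomplete blockade, and the pooled blockers do not separate A32-like from C11-like responses.

You could conclude that the vaccinated rabbits made antibodies to cluster A or closely overlapping epitopes, and that these account for a substantial part of the serum's recognition of the cells.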